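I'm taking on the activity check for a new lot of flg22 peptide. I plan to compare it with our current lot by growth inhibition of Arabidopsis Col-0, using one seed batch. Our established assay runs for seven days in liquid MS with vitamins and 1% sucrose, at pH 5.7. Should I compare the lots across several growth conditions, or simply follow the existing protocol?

Seed history might ordinarily confuse the comparison, but both lots will be tested on the same batch.

I am inheriting a fixed recipe, though, and such recipes can understate responses in subjects whose needs differ from the original's. When this assay moves to poppy, its sucrose can mask inhibition and make responsive cultivars look insensitive.

For that to catch me out, I'd need a plant whose response the medium conceals. Mine is Col-0, the standard Arabidopsis for this assay, which responds clearly with sucrose present. Only the peptide lot is changing.

I'll follow the existing protocol, sugar included. Both lots will run side by side at matching concentrations with water controls, and I'll compare percent inhibition using at least eight seedlings per treatment and an independent repeat.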